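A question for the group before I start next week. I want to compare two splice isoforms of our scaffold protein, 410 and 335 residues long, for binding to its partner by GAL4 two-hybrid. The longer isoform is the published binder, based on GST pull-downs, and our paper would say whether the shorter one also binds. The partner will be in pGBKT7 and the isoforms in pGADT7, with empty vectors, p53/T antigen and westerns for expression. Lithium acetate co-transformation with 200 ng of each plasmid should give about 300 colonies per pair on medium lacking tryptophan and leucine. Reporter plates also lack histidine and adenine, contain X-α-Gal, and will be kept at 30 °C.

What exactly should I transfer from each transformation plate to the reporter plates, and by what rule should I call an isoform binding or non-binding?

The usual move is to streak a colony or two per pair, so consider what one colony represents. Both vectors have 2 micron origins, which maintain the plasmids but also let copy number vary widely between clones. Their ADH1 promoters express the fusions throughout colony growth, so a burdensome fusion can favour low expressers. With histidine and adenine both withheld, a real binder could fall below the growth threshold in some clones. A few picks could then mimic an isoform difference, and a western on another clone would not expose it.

How small could the responding share be for a real binder? Copy number variation says that clones may differ, but gives no figure. The figure comes only from experiment, and the evidence so far is limited: some genuine interactions activate the reporters in just 5 to 20% of colonies. The cause is unsettled, and your pair may not behave that way, but the design should allow for it. At 5%, six picks would all fail about 74% of the time, whereas 100 would all fail less than 1% of the time. Pooling would conceal how many clones responded.

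I would lightly patch 100 separate colonies per pair, including each empty-vector control, onto reporter medium and medium lacking only tryptophan and leucine. On day five, record the fraction of viable patches that grow and turn blue.

Call an isoform binding if that fraction exceeds both matching controls by Fisher's exact test and the excess recurs in a fresh transformation, even if most colonies fail. Call the short isoform "not detected" only if it stays at background, its fusions are expressed and the long isoform scores positive alongside. Zero in 100 still allows a responding fraction of about 3%. If the long isoform also fails, the comparison is inconclusive.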